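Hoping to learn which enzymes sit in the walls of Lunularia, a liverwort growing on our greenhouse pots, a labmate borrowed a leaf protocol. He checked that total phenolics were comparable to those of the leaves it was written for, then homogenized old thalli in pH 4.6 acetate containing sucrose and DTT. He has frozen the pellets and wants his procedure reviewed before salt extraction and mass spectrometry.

He should extract one pellet and inspect the color, because his assay cannot exclude phenolic oxidation. In Marchantia, DTT alone allows heavy browning that can compromise protein analysis and persists through gel filtration.

A clean extract needs no change. A dark one calls for new tissue, ground only after 10 mM TCEP, 20 mM DTT and about 1% polyvinylpolypyrrolidone are in the medium and the pH is back at 4.6. Unlike DTT, TCEP reduces well under acidic conditions. Its value in Lunularia is unestablished, so he should compare both preparations by color and SDS-PAGE.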